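Too much of a specific reagent adds injury to its intended action, and one readout may register both. Some direct activators of AMPK, a cellular fuel gauge, compromise mitochondria at high concentrations. The energy shortage stimulates AMPK further, inflating the apparent direct effect.

Streptozotocin shows a similar pattern in cultured islets. Within a narrow range it kills mainly insulin-making cells, but just above that, other cells inexplicably die too, inflating the apparent targeted killing.

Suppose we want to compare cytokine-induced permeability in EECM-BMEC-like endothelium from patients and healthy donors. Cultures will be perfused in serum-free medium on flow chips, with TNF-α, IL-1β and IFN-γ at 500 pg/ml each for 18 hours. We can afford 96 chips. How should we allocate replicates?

Every replicate would share one exposure of unproven safety, and repetition cannot average away damage. Like AMPK activity or islet death, permeability sums two contributions, here loosened junctions and bare membrane. Both groups could leak maximally, concealing a real difference.

On static chips, these cells activate at 10 pg/ml each, mostly lose barrier function at 25, and are visibly depleted at 50 to 100. Flow and donor may shift those limits, so check before committing chips.

1. Reserve 24 chips for duplicates at 0, 1, 10, 25, 50 and 100 pg/ml in one line per group.
2. Record live coverage, then permeability and nuclear counts.
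3. Divide the remainder evenly among donors, at a dose that raises permeability without removing cells.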